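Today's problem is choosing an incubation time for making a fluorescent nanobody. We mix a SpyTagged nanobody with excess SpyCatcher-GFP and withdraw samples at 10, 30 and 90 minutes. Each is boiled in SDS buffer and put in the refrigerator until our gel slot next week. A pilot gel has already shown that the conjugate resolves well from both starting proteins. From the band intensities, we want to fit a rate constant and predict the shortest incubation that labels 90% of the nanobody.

Run the gel immediately after boiling, staggering the reaction starts so that all three finish together. SDS and heat may not stop coupling permanently, possibly because some SpyCatcher refolds. Conjugate formed in the refrigerator would inflate your early points, so your fit could recommend too short an incubation. The evidence is limited, and there is no correction factor. If you must store samples, first split an incomplete reaction, run one aliquot fresh and another after the full storage period, and require agreement within replicate variation.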